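When several users share a fixed supply, adding one can deprive another.

In yeast DNA repair mixtures, a polymerase makes background product with the help of a clamp protein. Add enough of a mismatch sensor, which also binds the clamp, and that product almost vanishes, possibly because the sensor monopolizes it.

On agar, a bacterium can make a distant fungus produce pigment. Thin fungal growth colors clearly, whereas dense growth barely responds, possibly because the same amount of chemical signal is divided among more cells.

Exercise.

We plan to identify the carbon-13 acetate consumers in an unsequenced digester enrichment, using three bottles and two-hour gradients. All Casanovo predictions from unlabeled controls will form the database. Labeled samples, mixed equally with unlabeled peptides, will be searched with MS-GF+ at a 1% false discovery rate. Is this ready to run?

Solution. This plan also multiplies claimants on a fixed supply, so some rightful ones will lose. Each spectrum's single assignment corresponds to the clamp or signal, and wrong predictions to the sensor or surplus cells. Same-mass variants, fitted to the spectra, can beat both true peptides and decoys, crediting acetate uptake to the wrong taxon or none.

The plan needs one change. Keep only predictions scoring above 0.99 before searching, since discarding bad matches later cannot recover displaced peptides. Removing rivals can gain more correct labeled peptides than the cutoff sacrifices. Confirm the threshold by repeating the full search at several cutoffs.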